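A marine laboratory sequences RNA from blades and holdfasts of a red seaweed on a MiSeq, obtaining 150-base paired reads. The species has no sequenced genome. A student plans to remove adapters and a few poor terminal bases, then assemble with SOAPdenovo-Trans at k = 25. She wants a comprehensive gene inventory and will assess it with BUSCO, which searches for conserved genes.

**1. Which part of her plan most endangers the inventory?**

The danger lies in pairing light trimming with this assembler. Preserving coverage gives Trinity and Trans-ABySS a small gain, but SOAPdenovo-Trans at k = 25 can lose around half its BUSCO recovery. Remaining errors and adapters are the suspected cause.

**2. How should she prepare the reads, and what if many are discarded?**

She should correct them with Rcorrector and then use Trimmomatic for adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Correction cannot substitute for trimming. She should keep those settings even if a quarter of the reads are dropped, since fewer, cleaner reads can yield more genes.

**3. How should she choose the final assembly?**

These settings are not established for seaweeds or MiSeq reads, so she should compare light and strict trimming by BUSCO recovery, complete open reading frames and reads mapping back. She should also test Trinity, a sound default, against SOAPdenovo-Trans at k = 21 and with multiple k-mers. Given strictly filtered reads, either setting can rival or surpass its completeness.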